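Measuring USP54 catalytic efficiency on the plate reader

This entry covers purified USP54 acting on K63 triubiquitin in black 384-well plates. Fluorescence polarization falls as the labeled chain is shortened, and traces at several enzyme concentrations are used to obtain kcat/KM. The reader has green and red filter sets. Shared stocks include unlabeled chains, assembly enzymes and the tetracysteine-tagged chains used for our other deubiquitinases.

A quick run with FlAsH on the shared tagged chains would underestimate efficiency, however smooth the traces looked. FlAsH impairs USP54 itself, so the error follows it into any instrument. No correction factor is established, which makes steps 1 and 5 the most important.

1. Commit to TAMRA–maleimide, even though it requires new chains. Cleaning up FlAsH chains is unreliable because it is unclear whether free or bound dye does the harm.
2. Make an acceptor ubiquitin with its final glycine exchanged for a short tail bearing one cysteine. It cannot act as a donor, so the label will always be proximal.
3. React 180 µM K63 diubiquitin with tenfold excess acceptor, E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C until the dimer is used up. Use cation exchange to separate the trimer from leftover acceptor.
4. Add 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP, and leave for one hour at room temperature. Quench with 5 mM DTT, dialyze and run size exclusion, since residual dye lowers polarization.
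5. Find a working enzyme concentration on unlabeled chains, then compare both substrates under those conditions by Coomassie. Do this before optimizing the plate assay, which cannot see unlabeled chains. If labeling slows cleavage, distinguish tag from dye by testing undyed tagged chains and unlabeled chains with free dye.
6. Read 50 nM TAMRA substrate with roughly 0.06–4 µM USP54 in PBS with 5 mM DTT at room temperature, using filters suited to TAMRA. Include enzyme-free wells to reveal drift.
7. Fit each trace to P(t) = P_end + (P_0 − P_end)·exp(−k_obs·t), because polarization decays to a nonzero plateau.
8. Plot k_obs against enzyme concentration and take the slope as the estimate of kcat/KM. Use only the linear region, since saturation flattens the curve.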